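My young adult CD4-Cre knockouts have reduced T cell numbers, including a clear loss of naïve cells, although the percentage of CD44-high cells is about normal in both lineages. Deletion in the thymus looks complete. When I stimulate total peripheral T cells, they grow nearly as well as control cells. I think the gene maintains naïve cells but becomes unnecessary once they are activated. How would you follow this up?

Start by finding out which surviving cells actually lack the gene. Rare cells that slip past Cre can repopulate the CD44-high compartment early in life without making its frequency abnormal. They could also be the cells growing in your cultures, hiding a severe defect.

Separate CD4 and CD8 cells into naïve, CD62L−CD44+, and CD62L+CD44+ pools, and test each by genomic PCR for the floxed and recombined alleles. Repeat this in older mice when available. The affected lineages and ages vary between knockouts, and how often this happens is unknown, so your own sort must settle it.

Resolve mixed pools with floxed-exon qPCR, normalized to an unaffected locus and Cre-negative floxed cells. Allele retention is r = 2^(−ΔΔCt). With two floxed copies, exclude a fraction between r and min(2r, 1) from your mutant tally, or simply r if the gene is hemizygous.

Then repeat the stimulation using dye-labeled naïve cells with verified deletion. If the CD44-high pools prove undeleted, they show that mutants persist or compete poorly, and give no support to the gene being unnecessary after activation.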